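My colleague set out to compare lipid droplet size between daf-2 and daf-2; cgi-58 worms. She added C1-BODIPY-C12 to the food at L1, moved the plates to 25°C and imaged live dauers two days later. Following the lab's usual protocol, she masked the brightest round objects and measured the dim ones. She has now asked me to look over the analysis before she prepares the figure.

The mask probably removed the very droplets she meant to measure. It suits late non-dauer larvae, where gut granules outshine droplets, but at day 0 of daf-2 dauer most bright objects are themselves droplets.

She should introduce glo-4 to eliminate gut granules, then repeat the imaging with age, dye and microscope settings unchanged. A persisting pattern would justify remeasuring both genotypes with the bright objects restored. Should those objects disappear, she should size droplets in fixed, stained animals. The figure needs to wait for that comparison.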